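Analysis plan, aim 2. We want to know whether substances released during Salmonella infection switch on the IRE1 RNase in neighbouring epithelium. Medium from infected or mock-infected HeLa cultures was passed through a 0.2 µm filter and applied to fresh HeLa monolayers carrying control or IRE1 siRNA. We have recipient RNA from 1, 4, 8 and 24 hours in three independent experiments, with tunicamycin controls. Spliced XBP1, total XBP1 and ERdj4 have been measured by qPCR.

Rejecting these measurements because the project involves Salmonella would discard a suitable assay. Splicing can mislead in infected cultures, where RTCB, the ligase that rejoins cut XBP1 RNA, may fall while phosphorylated IRE1 signals to JNK. Our recipients received filtered medium and contain no bacteria. Such cells are expected to keep RTCB and splice normally, so the standard analysis applies.

1. We will confirm that tunicamycin increased splicing in each experiment.
2. At each time, we will divide spliced/total XBP1 in recipients of infected-culture medium by the same ratio in recipients of mock medium.
3. We will report log fold changes with confidence intervals, treating each experiment as one replicate.
4. We will score the RNase as active where splicing rises reproducibly and IRE1 knockdown suppresses that rise. ERdj4 will show whether the response reaches an XBP1 target.

A flat result will be reported as no detectable induction of splicing. Because laboratories report mixed results in infection models, the analyst should check that any response holds across our separate batches of medium.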